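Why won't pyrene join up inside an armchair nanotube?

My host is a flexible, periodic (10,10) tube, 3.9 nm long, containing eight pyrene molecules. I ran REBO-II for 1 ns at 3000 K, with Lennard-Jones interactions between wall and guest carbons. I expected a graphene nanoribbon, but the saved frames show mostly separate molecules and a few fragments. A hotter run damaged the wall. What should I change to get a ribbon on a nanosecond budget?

Raise β in the C–H attraction, B·exp(−βr), from 1.4344 to about 1.54 Å⁻¹, and leave every hydrogen in the cell. Bound hydrogen is blocking fusion, and this edit lowers the isolated bond energy from 4.53 to about 3.8 eV.

Resist going much further. Hydrogen must also cap the growing edges, or the carbon tends to curl into cages and inner tubes. Only about 3.7–4.0 eV serves both needs.

The starting value comes from short (18,0) tubes, so scan your own host from 1.50 to 1.57 in steps of 0.01, with several packings. Hold each run at 3000 K for 1 ns and minimize. Then count hexagons, measure the guest atoms' mean distance from their best-fit plane, and count carbon-bound hydrogens. You want many hexagons, a distance near 0.6–0.8 Å and roughly 0.3 hydrogens per guest carbon. Hexagons alone would let a cage pass.

Go up in β if hydrogen-rich pieces remain, and down if bare carbon curls. Treat the result as a structural model, since the tuned potential cannot establish real rates or mechanisms.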